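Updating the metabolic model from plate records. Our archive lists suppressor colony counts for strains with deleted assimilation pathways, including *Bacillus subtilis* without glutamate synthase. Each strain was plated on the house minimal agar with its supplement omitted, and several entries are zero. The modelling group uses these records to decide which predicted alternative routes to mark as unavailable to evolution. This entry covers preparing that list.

A suppressor count depends on the substrate concentration as well as on how often mutations occur. Replacement routes tend to start out inefficient, so copying zeros from house agar could exclude routes that evolve readily with more substrate.

1. Attach the substrate concentration to every zero, because the result applies only there.
2. Before excluding a route, repeat the selection at levels rising to the highest the wild type tolerates. Do this before increasing cell numbers, since additional mutants would also starve. For the *Bacillus* strain, compare house glucose agar with 134 mM ammonium sulphate, 74 mM urea, and both together. Other systems need their own series.
3. Give that strain at least eight days at 37°C, using about 10⁷ washed cells per plate, because some suppressors emerge late.
4. Where colonies appear, delete the predicted route and select again. Their disappearance shows that they need it under those conditions.
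5. Send the modellers each confirmed route with its medium. Label the rest "not recovered at the tested concentrations", because empty plates cannot distinguish a missing enzyme from another limiting step.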